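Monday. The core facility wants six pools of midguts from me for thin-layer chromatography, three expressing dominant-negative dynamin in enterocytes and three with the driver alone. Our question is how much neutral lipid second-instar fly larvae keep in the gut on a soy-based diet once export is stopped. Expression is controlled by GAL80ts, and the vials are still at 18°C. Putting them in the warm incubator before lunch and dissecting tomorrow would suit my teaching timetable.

Tomorrow would be too late. Guts lacking dynamin function fill within roughly 3 to 6 hours, then lose much of that fat by 24, perhaps because intake also falters. My plate could show nothing, or the opposite of retention. So this becomes a same-day job: onto food prewarmed to 29°C from 08:00, pools spaced half an hour apart, each dissected 6 hours after its transfer. That window is known only from images, and soy food might move it, so I'll first stain spare larvae at several times to check.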